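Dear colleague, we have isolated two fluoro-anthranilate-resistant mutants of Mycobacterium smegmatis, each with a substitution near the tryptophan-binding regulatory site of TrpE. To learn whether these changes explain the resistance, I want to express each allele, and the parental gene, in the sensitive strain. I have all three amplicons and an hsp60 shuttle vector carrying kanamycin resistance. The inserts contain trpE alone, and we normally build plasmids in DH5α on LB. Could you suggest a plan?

Send the two mutant ligations directly into your sensitive strain. Only the parental construct should depend on DH5α. Because hsp60 is active there, feedback-resistant alleles may yield no correct clones, even on LB with trpE alone. Toxicity is the likely explanation, though the evidence is sparse.

1. Make electrocompetent M. smegmatis before ligating, and use directional cloning to limit empty vector.
2. Exchange the ligations into water and pulse most of each at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette.
3. Plate the complete outgrowth on 25 µg/mL kanamycin for three to five days. Let a vector-only ligation guide how many colonies you screen.
4. Find positives by junction PCR. Confirm them by digesting and sequencing amplicons spanning the promoter and insert, without rescue into E. coli.
5. Measure susceptibility in tryptophan-free medium. Feedback-resistant alleles should lower it, while the parental construct should resemble empty vector.

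To test whether the bypass was needed, try the leftover ligations in DH5α. Fully sequence any rare mutant clones, as they may be inactivated.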